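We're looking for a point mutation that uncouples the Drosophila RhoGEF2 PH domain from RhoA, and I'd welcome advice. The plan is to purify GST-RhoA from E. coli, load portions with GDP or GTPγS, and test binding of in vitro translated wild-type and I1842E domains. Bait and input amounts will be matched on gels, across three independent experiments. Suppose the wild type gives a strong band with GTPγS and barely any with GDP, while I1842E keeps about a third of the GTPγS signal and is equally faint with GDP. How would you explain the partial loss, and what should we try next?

The wild-type preference for GTPγS indicates recognition of active RhoA. In related RhoGEFs, this involves a hydrophobic patch on the PH domain contacting the GTPase's switch regions. Replacing one isoleucine with glutamate should weaken that interface, but neighbouring contacts can persist, particularly if the charged side chain can turn towards solvent.

One concern is that the remaining band reflects sticking to GST or beads. That would have to occur with the GDP bait too, and the faint GDP lanes make it unlikely. The residual binding is nucleotide dependent and therefore probably specific.

Another possibility is that the mutation misfolds part of the translated protein, which matched inputs would not reveal. About two thirds would have to become inactive while the rest bound normally. For a residue expected to be exposed at the interface, a weakened contact is the simpler explanation. The signal should not be read as a threefold affinity change, however, because bait concentration and losses during washing both shape recovery.

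The likeliest reading is that I1842 contributes to binding active RhoA, but that its replacement only partly disrupts the interface. The next step is to combine I1842E with a second substitution in the same patch, testing the new single mutant alongside. The best candidate is the residue aligning with the conserved RhoA-contacting phenylalanine of PDZ-RhoGEF, changed to alanine. A useful mutant should reduce GTPγS binding to the GDP background across a bait titration, while remaining folded and retaining basal exchange activity in a DH-PH construct.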